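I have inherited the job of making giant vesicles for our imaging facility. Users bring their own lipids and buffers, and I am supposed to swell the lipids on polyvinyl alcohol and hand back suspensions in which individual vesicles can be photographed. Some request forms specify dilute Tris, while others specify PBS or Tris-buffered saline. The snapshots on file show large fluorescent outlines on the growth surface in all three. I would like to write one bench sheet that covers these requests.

My sheet has to branch on salt, because good growth does not tell me what will come off the surface. Dilute Tris yields closed, separate spheres, and I can tap those free. Both saline buffers yield hemispheres packed together on the polymer, and the same tap would hand my users dense clusters.

For anything near 150 mM NaCl, I will put two instructions in bold. One is to deposit a light, even lipid layer, with the microliters calculated as 1.3 times the area in cm², divided by the stock concentration in mg/ml. The other is to detach solely by easing 200 µl of buffer up and down just over the film, once it has swollen for about an hour. Tapping is ruled out, as is sonication, which leaves smaller vesicles carrying debris and tubules.

I will approve batches only after moving them with a cut tip onto casein-treated glass and seeing unattached vesicles around 10–100 µm. The support is qualitative and limited to DOPC, so for other lipids I will tap and pipette duplicate chambers and tally singles, clusters and damaged vesicles.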